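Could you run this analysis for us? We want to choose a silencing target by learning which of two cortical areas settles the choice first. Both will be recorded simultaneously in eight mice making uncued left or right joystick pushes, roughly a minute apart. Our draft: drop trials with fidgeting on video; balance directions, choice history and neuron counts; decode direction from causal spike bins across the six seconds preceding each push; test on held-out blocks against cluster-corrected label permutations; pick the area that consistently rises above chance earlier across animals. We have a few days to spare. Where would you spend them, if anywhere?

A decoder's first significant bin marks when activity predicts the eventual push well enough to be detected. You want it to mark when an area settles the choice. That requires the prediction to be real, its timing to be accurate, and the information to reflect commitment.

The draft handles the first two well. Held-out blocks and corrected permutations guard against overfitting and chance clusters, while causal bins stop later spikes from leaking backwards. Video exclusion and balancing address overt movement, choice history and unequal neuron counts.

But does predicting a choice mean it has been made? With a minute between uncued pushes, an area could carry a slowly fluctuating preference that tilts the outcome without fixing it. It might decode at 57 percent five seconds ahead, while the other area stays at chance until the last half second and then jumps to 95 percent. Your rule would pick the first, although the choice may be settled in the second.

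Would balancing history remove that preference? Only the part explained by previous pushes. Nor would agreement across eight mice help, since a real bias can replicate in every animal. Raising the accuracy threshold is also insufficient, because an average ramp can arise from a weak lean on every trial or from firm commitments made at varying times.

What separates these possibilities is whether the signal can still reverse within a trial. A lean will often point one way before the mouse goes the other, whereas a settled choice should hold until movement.

Can the six-second extracts show that fairly? Every one was selected because it ends in a push, so occasions when the same activity appeared earlier in the wait and led nowhere are missing. Suppose both areas point to the chosen side at the moment of movement, but one changes state more slowly. Traced backwards, that area will have pointed the right way for longer simply because it is slow. It could decode earlier and seem more settled in all eight mice without deciding anything sooner. Permuting labels would not expose this, because the selected left and right extracts really do differ.

That is a risk rather than a certainty, and testing it requires the rest of each wait. I have no recordings here to run, but I would spend your spare days on forward prediction. Take past-only windows at regular times, say every second, throughout the waits. On held-out blocks, predict whether a left push, a right push or nothing follows within, say, one, three and six seconds, keeping the natural frequencies. Select an area only if it consistently forecasts direction further ahead in that test.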